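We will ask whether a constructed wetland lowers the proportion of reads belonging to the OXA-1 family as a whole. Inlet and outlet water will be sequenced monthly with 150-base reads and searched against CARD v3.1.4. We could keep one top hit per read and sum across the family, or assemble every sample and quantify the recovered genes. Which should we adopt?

Assigning short reads among nearly identical references made me pause, because redundant entries can divide one gene's signal among several names. That may well happen here. In this release, OXA-33 and OXA-140 are shortened copies of OXA-4, and anyone naming alleles would have to trace them to the full-length gene and confirm it by assembly.

However, the division only misleads if the labels are interpreted separately, and your endpoint adds them together. All three belong to the OXA-1 family, so a read contributes once to the same total whichever label wins. Assembly would add work, and could fail in outlet samples where coverage is low.

Take the first option. Sum the family's top hits, divide by each library's total reads, and compare inlet with outlet month by month.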